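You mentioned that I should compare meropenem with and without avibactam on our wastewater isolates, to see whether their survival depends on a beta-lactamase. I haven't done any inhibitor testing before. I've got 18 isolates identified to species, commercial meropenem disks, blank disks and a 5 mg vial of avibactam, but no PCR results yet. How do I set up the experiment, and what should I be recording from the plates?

Use a combined disk test. Dissolve the avibactam in sterile water to 1 mg/mL, correcting for salt and potency, then filter and freeze aliquots at −80°C.

Swab a 0.5 McFarland suspension onto Mueller–Hinton. Apply three well-spaced disks: 10 µg meropenem, meropenem plus 10 µL avibactam, and a blank plus avibactam, letting additions dry first. Incubate duplicates at 35°C for 18 hours at BSL-2, including E. coli ATCC 25922 and a known KPC producer.

Record each diameter, the gain with avibactam and any colonies within zones. A gain of at least 5 mm, with little inhibition by avibactam alone, suggests a serine beta-lactamase, though this cutoff isn't validated and can miss OXA-48-like producers.

Their colonies can appear late or never, so reincubate Enterobacterales and controls to 40 hours before scoring zones as clear. Colonies inside the meropenem zone but not the combination zone suggest enzyme dependence, without proving it. Check that ATCC 25922's zone stays clear, which argues against drug decay.

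Avibactam misses metallo-enzymes, including those intrinsic to Stenotrophomonas and many Aeromonas, so follow up negatives with meropenem plus EDTA, then PCR.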